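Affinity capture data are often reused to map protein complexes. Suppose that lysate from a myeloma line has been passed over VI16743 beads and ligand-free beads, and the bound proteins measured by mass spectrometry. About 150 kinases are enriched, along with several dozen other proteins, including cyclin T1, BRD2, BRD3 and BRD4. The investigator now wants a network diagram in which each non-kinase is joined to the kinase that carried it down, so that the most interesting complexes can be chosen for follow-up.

Before drawing any edges, decide which proteins could have reached the beads by themselves. Join BRD2, BRD3 and BRD4 provisionally to the ligand, as putative direct binders, and note that indirect capture is not excluded.

An interaction database will suggest hanging BRD4 on CDK9. However, broad-spectrum beads collect CDK9 whether or not it carries BRD4, and BRD2 and BRD3 lack the C-terminal motif through which BRD4 recruits CDK9-cyclin T. What the three share is a pair of bromodomains, whose acetyl-lysine pockets can accept kinase inhibitors even without a familiar acetyl-lysine mimic. Chemically diverse immobilized inhibitors, VI16743 among them, enrich this trio together. Assigning each protein a carrier kinase could therefore send the follow-up work after complexes that were never captured.

For VI16743 the evidence is enrichment alone, so test the edges. Titrate a BET bromodomain inhibitor such as JQ1 into one set of lysates and a selective CDK9 inhibitor into another. Keep the ligand edge if JQ1 removes the protein and displacing CDK9 does not. Draw a kinase edge if its curve follows CDK9.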